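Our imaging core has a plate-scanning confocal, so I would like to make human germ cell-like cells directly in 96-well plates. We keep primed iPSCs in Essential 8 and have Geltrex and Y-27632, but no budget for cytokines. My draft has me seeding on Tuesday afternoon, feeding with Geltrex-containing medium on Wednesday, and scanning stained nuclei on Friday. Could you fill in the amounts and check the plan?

The fate of these cultures depends on how soon matrix covers the seeded cells. Within a few hours, it yields amnion-like cells that induce germ cell fate in their neighbours. By Wednesday afternoon, it would give epiblast-like or amniotic cysts without germ cell-like cells, so move that addition to Tuesday.

Coat the wells with 1% Geltrex for at least an hour at 37°C. At 13:00, seed single cells at 35,000 cells/cm² in Essential 8 with 10 µM Y-27632. At 15:30, gently exchange this for Essential 8 containing 4% (v/v) Geltrex, mixed cold, and 10 µM Y-27632. The freshly dissociated cells still need this ROCK inhibitor. Drop it at 13:00 on Wednesday, and supply fresh 4% Geltrex medium then and daily.

On Friday, have the software divide nuclei positive for TFAP2C, SOX17 and NANOG by total nuclei. A few percent is normal. The best interval has not been finely mapped, so give separate columns their first overlay at 2.5, 12 and 24 hours to check your line.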